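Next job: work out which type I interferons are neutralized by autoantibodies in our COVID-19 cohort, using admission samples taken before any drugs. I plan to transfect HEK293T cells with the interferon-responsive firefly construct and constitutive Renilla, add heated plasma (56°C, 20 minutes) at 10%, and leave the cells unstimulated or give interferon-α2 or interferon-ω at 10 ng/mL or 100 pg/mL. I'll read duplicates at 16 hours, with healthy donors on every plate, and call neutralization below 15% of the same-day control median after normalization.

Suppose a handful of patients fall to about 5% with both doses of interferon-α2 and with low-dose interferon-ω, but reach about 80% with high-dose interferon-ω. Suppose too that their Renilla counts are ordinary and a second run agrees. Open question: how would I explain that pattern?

The obvious reading is that these patients have autoantibodies that neutralize interferon-α2 strongly and interferon-ω more weakly. The high dose is a hundred times the low one, so a limited amount of antibody, or antibody of lower affinity, could block 100 pg/mL of interferon-ω yet be overwhelmed by 10 ng/mL. The capacity against interferon-α2 is enough to cope with both.

What could undo that is something else in the plasma suppressing the reporter, since I am adding whole plasma from sick people. It might be toxic, inhibit luciferase, or interfere with the receptor or its signalling. But ordinary Renilla counts argue against toxicity or a general loss of expression, and sampling before treatment excludes drugs given in hospital. Most tellingly, the same plasma at the same concentration allows an 80% response to high-dose interferon-ω. Both interferons use IFNAR1 and IFNAR2, the same downstream pathway and the same firefly reporter, so all of those are working. A partial general inhibitor might remove both low-dose responses, but it would hardly cut high-dose interferon-α2 to 5% while sparing the same dose of interferon-ω. That takes something that distinguishes between the two ligands and survives the heating, which is just what an antibody does. The agreeing second run makes a pipetting slip unlikely as well.

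The autoantibody reading holds. I'll score these patients as neutralizing interferon-α2 at both 10 ng/mL and 100 pg/mL, and interferon-ω at 100 pg/mL only. Because the plasma is diluted tenfold, that corresponds roughly to a capacity in undiluted plasma of at least 100 ng/mL for interferon-α2, and between 1 and 100 ng/mL for interferon-ω.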